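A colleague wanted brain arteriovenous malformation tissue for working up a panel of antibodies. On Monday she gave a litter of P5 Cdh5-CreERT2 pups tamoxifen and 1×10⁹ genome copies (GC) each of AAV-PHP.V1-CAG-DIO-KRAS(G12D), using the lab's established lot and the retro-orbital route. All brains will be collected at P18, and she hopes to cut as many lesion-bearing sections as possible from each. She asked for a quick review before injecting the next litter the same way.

The dose is suitable, and she should go ahead. Giving 1×10⁹ GC causes trouble when mice must reach adulthood with a few separate malformations, because it seeds nearly 60 per brain and shortens survival. Those experiments call for about 3×10⁷ GC, which yields roughly two. Her collection falls just thirteen days after injection, however, and every extra lesion gives her more material to stain. Lowering the dose would only leave her with mostly normal sections. She can inject the second litter unchanged, with the usual daily welfare checks.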